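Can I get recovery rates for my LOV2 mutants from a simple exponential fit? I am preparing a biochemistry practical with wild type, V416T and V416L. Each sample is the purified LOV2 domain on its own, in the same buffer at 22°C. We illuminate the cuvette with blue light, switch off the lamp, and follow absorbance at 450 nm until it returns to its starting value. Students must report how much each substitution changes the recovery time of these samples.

Yes, the ordinary fit is right. These substitutions call for more care when LOV2 cages an enzyme. There they can raise activity in darkness, and the enzyme's shutoff may change much less than the domain's recovery does. Reports on that are mixed, so anyone building a fusion should check it against its parent in light and dark.

Your cuvettes contain the domain alone, however. There is no enzyme to escape its cage and no recombination product to accumulate. Absorbance directly follows the flavin's return to its dark state, which is exactly what the students are asked about.

Take time zero as the moment the lamp goes off, and fit A(t) = A∞ − ΔA·exp(−kt), where A∞ is the recovered absorbance and ΔA is the size of the bleach. The lifetime is 1/k and the half-time is ln(2)/k. Divide each mutant's k by the wild-type value for the fold change.

Keep the temperature steady and the measuring beam weak, record for about five lifetimes, inspect the residuals, and average replicate traces.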